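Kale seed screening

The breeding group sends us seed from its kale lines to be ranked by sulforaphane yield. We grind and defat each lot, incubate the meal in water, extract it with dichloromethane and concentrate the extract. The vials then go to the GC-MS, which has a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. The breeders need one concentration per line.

1. Keep the oven at or below 150 °C until sulforaphane has fully eluted. This matters most, because minutes in a hotter column can convert it to 3-butenyl isothiocyanate (3-BITC). With helium at 1.5 mL/min, hold 60 °C for 1 minute, climb at 10 °C/min to 150 °C and stay there for 14 minutes, or longer if needed. Finish at 20 °C/min to 280 °C and hold for 10 minutes.

2. Inject at 225 °C, split 20:1, with the transfer line at 250–290 °C. Both exposures are brief, so further cooling gains little.

3. Run pure standard in full scan and inspect m/z 113 throughout. A broad hump with the 3-BITC spectrum before sulforaphane calls for cooler elution. The sharp, early 3-BITC peak reveals only inlet damage.

4. Once no hump remains, divide the 3-BITC area by the summed 3-BITC and sulforaphane areas. Aim below 1%.

5. Calibrate against 2,6-dimethylphenyl isothiocyanate as internal standard. Below about 25 µg/mL, full scan lacks sensitivity, so use LC-MS/MS.

Evidence for column loss is qualitative. Before adopting a faster program, compare its hump and internal-standard response ratio with this one's.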